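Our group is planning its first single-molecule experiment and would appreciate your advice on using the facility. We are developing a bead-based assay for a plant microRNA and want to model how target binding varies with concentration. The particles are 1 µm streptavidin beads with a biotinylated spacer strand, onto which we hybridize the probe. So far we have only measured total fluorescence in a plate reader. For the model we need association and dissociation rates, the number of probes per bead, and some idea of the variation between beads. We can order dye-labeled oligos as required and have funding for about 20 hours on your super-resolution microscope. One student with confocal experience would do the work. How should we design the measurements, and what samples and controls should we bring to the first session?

Measure kinetics on sparsely coated beads and count accessible probes separately by DNA-PAINT. Beads coated this way may offer an imager only hundreds of sites, far below nominal capacity, and total fluorescence cannot show accessibility. Order probes with a docking extension, a Cy3B imager and labeled target RNA.

Check target dissociation in your plate reader first, using an unlabeled chase. A fully matched microRNA can stay bound for hours or longer, in which case bulk time courses are better for both rates. If binding lasts seconds, record dwell times at three concentrations around 0.3 to 3 nM, using two laser powers to check bleaching.

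Bring fully coated, sparse, spacer-only and scrambled-probe beads, biotin-BSA channels and a single-site counting standard. Start dense beads near 500 pM imager for 30 minutes, diluting if spots overlap. Count events over whole beads using inclined illumination and an astigmatic lens, then convert to sites with a kinetic simulation. The count assumes the standard's on-rate, and microRNA access may differ, so check it against target saturation. Match your assay's buffer and temperature for kinetics.

Allow four hours for piloting, ten for measurements and six for repeats. Flow cytometry can supply bead-to-bead variation cheaply.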